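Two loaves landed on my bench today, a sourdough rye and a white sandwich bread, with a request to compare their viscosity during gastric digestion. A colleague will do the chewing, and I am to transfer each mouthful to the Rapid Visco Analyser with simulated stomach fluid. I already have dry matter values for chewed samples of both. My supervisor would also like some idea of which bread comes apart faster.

Chewed bread holds together, so an early reading from a smooth cup may reflect one lump being towed through thin liquid. I need something stationary for it to hit.

I'll glue three 1 × 1 × 50 mm plastic baffles down the wall, evenly spaced. With the standard paddle untrimmed, clearance drops from 1.9 mm to about 1 mm. A pilot must show that the glue survives warm acid, the paddle spins freely and no bread rides on it.

After rejecting three mouthfuls, I'll weigh 3.1 g divided by the dry matter fraction, add water to 25% solids, and mix 1:1 with gastric fluid and pepsin, acidified to give pH 3. Each loaf gets three randomly ordered two-hour runs at 37 °C and 120 rpm, logged each second.

The closing baseline gives me comparative viscosity. I'll keep the spikes, since they are probably fragments catching, and earlier silence suggests faster breakup. That is only qualitative, so I'll also neutralise the digests with bicarbonate and wet-sieve them before going home.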